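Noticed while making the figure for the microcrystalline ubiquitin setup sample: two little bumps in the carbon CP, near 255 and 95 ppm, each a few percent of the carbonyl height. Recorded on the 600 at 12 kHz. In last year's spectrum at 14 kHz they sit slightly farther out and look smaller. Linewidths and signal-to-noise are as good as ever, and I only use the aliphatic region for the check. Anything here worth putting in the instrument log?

Nothing is wrong: those are the first spinning sidebands of the carbonyl signal. On a 600, carbon resonates at about 151 MHz, so 12 kHz corresponds to 80 ppm, which puts them at 255 and 95 ppm around a carbonyl at 175 ppm. At 14 kHz they move out to about 268 and 82 ppm and shrink, just as you saw.

They fall outside your aliphatic region, so the check stands and the log needs only the usual entry with the spinning rate. For the figure, mark them with asterisks and identify them as spinning sidebands in the caption.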